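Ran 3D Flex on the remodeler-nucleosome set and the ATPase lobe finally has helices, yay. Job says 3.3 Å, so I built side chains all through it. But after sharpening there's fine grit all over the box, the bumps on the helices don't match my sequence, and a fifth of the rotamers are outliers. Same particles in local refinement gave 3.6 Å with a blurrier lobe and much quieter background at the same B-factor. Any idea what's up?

Most likely you've built into amplified noise, and the lobe isn't really at 3.3 Å. The helices may be a real gain, but grit throughout the box at the same B-factor points to the Flex reconstruction fitting noise. Its halves share a deformation model, which may correlate their noise, and the nucleosome dominates the global FSC.

1. Compare unmasked half-map FSCs from both jobs out to Nyquist. A high-frequency plateau or rebound only in Flex suggests overfitting, so note where it starts. A tight mask can hide it by excluding the solvent, even with noise substitution. Then compare resolutions using the same soft lobe mask, and distrust bumps found in only one half-map.
2. Filter to the lobe's local resolution or slightly coarser, staying well short of any suspect range, and halve the B-factor. Real helices will survive.
3. If the grit persists, rerun with fewer reconstruction iterations, then try higher rigidity, a coarser mesh and fewer latent dimensions. Keep the training Nyquist limit around 6 to 8 Å, but don't assume all correlation beyond it is real.
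4. If the same bumps appear in both halves and in local refinement, check your sequence register against bulky residues.

I'd rebuild the lobe in the filtered Flex map from an AlphaFold or crystal structure with distance restraints, trimming unsupported side chains. If the unmasked curve is suspect, refine the full model against the 3.6 Å local refinement with reference restraints. To cross-validate, refine against one of that job's half-maps and check against the other. If Flex stays noisy, classify by lobe position and locally refine the best class.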